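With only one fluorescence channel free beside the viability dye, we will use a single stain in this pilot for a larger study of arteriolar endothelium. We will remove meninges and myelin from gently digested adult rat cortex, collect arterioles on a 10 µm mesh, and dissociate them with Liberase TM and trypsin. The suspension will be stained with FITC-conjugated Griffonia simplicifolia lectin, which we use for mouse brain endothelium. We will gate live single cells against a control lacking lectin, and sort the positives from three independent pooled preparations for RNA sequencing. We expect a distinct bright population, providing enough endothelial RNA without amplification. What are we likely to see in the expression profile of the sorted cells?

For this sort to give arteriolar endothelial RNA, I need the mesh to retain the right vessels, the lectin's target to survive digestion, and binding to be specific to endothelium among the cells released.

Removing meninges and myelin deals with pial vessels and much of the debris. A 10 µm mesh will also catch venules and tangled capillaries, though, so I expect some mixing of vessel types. The harder question is whether I would notice if the lectin labelled the wrong cells. Its credentials come from mouse endothelium, while these are protease-treated rat cells, and surface sugars can differ with both species and handling. Arterioles are wrapped in smooth muscle, which will be plentiful in the digest. If those cells bound the lectin and endothelium did not, I would still get a bright population, a clean unstained control and ample RNA.

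Whether that reversal happens is something only an experiment could reveal. In rat brain arterioles dissociated this way, the lectin can label smooth muscle and leave CD31-positive endothelium unstained. The evidence is thin, laboratories disagree, and it is unclear whether species, enzymes or reagent is responsible.

My working expectation is therefore a profile dominated by Acta2 and Myh11, with little Pecam1 or Cldn5. Before committing the three pools, I would sort one trial digest and run qPCR for those four genes on the positive and negative fractions, which needs no extra channel. If the positives are muscle, I would give the channel to anti-rat CD31 and put that sort through the same test, since I cannot assume the replacement will work after trypsin.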